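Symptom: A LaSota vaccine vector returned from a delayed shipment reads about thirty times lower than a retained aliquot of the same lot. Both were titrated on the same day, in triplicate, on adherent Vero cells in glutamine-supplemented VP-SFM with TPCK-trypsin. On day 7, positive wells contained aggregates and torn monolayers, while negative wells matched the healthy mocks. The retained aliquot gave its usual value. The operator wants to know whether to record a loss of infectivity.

Action: Record the loss and replace the shipped material. Falsely low LaSota titers arise when infection is hard to see, as with a vaccine construct that barely rounds HEK293 cells or leaves DF-1 looking normal, even if a GFP version reads well. These plates already used Vero in serum-free VP-SFM, and the actual construct produced clear aggregates and disruption. The retained aliquot also shows that the assay was working. A thirtyfold drop far exceeds ordinary plate variation, so report the titers as calculated, with no change of cells or medium.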